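Preparing a sample can remove its weakly held parts, which then seem never to have been there. We ask users to keep two examples in mind.

Biochemists identify the partners of a myosin motor by catching it on beads and washing it. They may recover only the tightest binder and miss calmodulin, which fills most sites on the working motor. The washes probably carry it off.

Anatomists map cone cells in fish retinas with a harsh labelling procedure. The cells label cleanly, yet counts can come out low, probably because patches have come away. In both cases, the good condition of what survives hides the loss.

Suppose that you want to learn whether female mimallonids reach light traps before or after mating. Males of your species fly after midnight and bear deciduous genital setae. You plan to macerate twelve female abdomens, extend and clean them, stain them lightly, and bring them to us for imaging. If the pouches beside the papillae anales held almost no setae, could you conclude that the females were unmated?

That conclusion would rest on the absence of something unattached, scored after handling. The pouch wall endures, like the motor's tight partner, while loose setae are as vulnerable as calmodulin. Extension alone can expel most of them, although how often is unknown. You could therefore underestimate transfer and label mated females as virgins. A fish offers a second eye to count unprocessed, but the two pouches may differ in fullness, so both need recording first.

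Book your first imaging session for just after maceration. Move each abdomen gently into clean water or dilute ethanol, using separate dishes and tools for each sex. Photograph the retracted terminalia from above and below before brushing or flushing. Extend slowly, collect each side's contents in a labelled microvial, and repeat the views. Compare the setae with the male's and the female's own. Report a match to the male as suggesting transfer during mating, and leave females with empty pouches unclassified.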